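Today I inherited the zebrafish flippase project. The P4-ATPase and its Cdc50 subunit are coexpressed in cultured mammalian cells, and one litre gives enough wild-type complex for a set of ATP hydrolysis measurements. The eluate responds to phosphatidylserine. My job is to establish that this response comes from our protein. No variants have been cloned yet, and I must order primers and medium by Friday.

My reflex is to replace the phosphorylated aspartate and order one more litre. But that change can deplete both subunits, as D560N does with yeast Drs2p–Cdc50p. If I lost the complex and its passenger contaminants together, losing activity would prove little.

I will therefore also order primers for the actuator glutamate-to-glutamine change, and favour that mutant. Its Drs2p counterpart, E342Q, blocks dephosphorylation yet purifies normally. The aspartate version can cover experiments needing no phosphoenzyme.

That precedent is qualitative and may not hold in my cells. I will start small, blotting equal membrane protein for both subunits, then running eluates from equal culture volumes against wild-type dilutions. Mutant yield per litre over wild-type yield gives me r, and I will need 1/r litres, so the bulk medium order must wait.

Then I will assay with and without phosphatidylserine, comparing equivalent eluate volumes, since concentrating a weak preparation could magnify its background. I want normal subunit levels, similar background and no lipid response. I will also check for failure to rescue deletion cells.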